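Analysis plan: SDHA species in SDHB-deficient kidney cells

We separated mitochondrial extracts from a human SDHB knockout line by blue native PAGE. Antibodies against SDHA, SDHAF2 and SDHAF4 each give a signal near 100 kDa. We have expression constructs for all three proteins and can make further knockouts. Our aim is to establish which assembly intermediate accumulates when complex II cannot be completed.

The natural first move is to add the three masses, reach roughly 100 kDa and declare a ternary complex. However, SDHAF4 is small and disordered. Its complexes can run near 150 kDa, while its own oligomers can reach 100 kDa unaided. We will therefore base the assignment on measured migration.

1. We will run dilutions of each purified protein on native and SDS gels. A native ladder collapsing to one SDS band will suggest self-oligomers.
2. Most importantly, we will reconstitute SDHA–SDHAF2, SDHA–SDHAF4 and the ternary complex at 4 °C, verify their composition and run them beside the extract, blotting whole lanes for each protein.
3. We will compare bands and co-immunoprecipitation across assembly-factor knockouts and rescues, measuring expression because excess SDHAF4 may create oligomers.

If the SDHAF4-containing complexes run near 150 kDa, our band is probably SDHA–SDHAF2, possibly with free SDHA. We will then draw SDHAF4 separately, labeled as inferred oligomers. Reported positions differ between laboratories, and oligomers at natural expression remain unproven, so anyone following this plan should check both locally.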